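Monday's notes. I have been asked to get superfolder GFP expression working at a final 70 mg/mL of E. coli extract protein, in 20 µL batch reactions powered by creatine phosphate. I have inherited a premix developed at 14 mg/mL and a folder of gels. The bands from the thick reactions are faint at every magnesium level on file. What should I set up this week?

Gels like these arise when someone increases the extract while the premix holds the nucleoside triphosphates (NTPs) fixed. The NTP optimum climbs with extract concentration, so a dose suited to 14 mg/mL can lose most of the yield at 70. Another magnesium series alone is unlikely to repair that.

I will therefore make premix without NTPs and add them separately. My 1× will be 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP. I will run 1×, 2× and 3× at both extract concentrations, starting near 14 mM added magnesium. If the dilute tubes get worse with extra NTPs, that is expected and says little about the thick ones.

Next I will retune magnesium around the winner, since each 1× brings about 3.3 mM of nucleotide that binds it. Thick extract autofluoresces, so I will quantify unboiled SDS-PAGE bands against purified GFP. I am hoping to approach the dilute yield. The supporting evidence covers only one extract preparation method, so I will repeat this on Thursday.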